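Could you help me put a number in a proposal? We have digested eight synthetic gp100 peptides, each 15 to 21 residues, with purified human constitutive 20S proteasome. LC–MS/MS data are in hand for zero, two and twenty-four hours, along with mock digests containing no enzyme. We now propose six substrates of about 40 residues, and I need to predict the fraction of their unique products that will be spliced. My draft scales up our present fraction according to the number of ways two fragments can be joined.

Replace the scaled figure with a provisional 17–24%, which is probably below your present value. A longer substrate does yield more spliced sequences, but ordinary cleavage products grow much faster. Splicing seems to draw mainly on end fragments, which are freed by one cut instead of two, and a 40-mer has no more ends than a 15-mer.

Begin with your two-hour data, when re-entry of products is limited, and strike out whatever appears in the mock digests. That leaves one source of error untouched, because the proteasome can cut incorrectly synthesized chains into peptides that look spliced. Search the zero-hour runs for such precursors, above all deletions, and exclude products carrying the same junctions. Budget for independent resynthesis of the substrates behind your key products.

Next, assign as terminal every product containing the substrate's first or last residue, checking both halves of spliced products. Treat the others as internal and note ambiguous cases. Calculate the spliced fraction among terminal products, T, and among internal products, I. Then use this formula, where w is the terminal fraction of all unique products:

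Spliced share = wT + (1 − w)I.

My range uses the starting values T = 0.5 and I = 0.13 and assumes w is 0.1–0.3. Substitute your own T and I, and measure w in a pilot digest of a 40-mer.

As results arrive, plot w, T and I by substrate length, with uncertainty from resampling entire substrates. You should see w decline and the other two change little. If they move, switch to length-specific values.

Reserve any claims about splice-site preferences or intact gp100 for internal products. That can cost around 70% of spliced identifications, which is a good argument for your longer substrates.

In the proposal, state the direction more firmly than the number. Evidence beyond about 35 residues is sparse, search pipelines differ, and the forecast concerns distinct sequences, with no estimate of molar yield or HLA presentation.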